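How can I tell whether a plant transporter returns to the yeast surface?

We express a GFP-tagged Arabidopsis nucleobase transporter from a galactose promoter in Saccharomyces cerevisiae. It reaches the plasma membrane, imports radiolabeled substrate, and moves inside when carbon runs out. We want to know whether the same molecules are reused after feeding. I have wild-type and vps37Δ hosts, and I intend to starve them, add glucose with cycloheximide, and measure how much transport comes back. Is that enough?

Best answer: Make your main measurement without cycloheximide. The yeast permease Fur4 returns to the surface of starved vps37Δ cells within an hour of refeeding, yet with 0.1 mg/ml of the drug it stays inside. If your transporter responds similarly, your design would report no reuse even if reuse is normally efficient.

The evidence covers just that cargo, mutant and dose over one hour, and the mechanism is unknown. Your protein may behave differently, so build the test into the experiment.

1. Induce with galactose for about 90 minutes. Include vps37Δ expressing Fur4-GFP as a positive control. Wild type cannot fill that role, because it sends Fur4 to the vacuole.
2. Add glucose and chase for 20 minutes. This promoter shutoff is how you limit new synthesis. Check that the chase is long enough for your protein to finish arriving at the surface, then record baseline uptake.
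3. Withdraw carbon for about 60 minutes, until the cell outline is no longer fluorescent.
4. Divide each culture. Give one portion glucose, and give the other glucose plus 0.1 mg/ml cycloheximide.
5. Image the cells and assay transport at roughly 3, 10, 30 and 60 minutes.
6. Convert each reading to 100 × uptake / pre-starvation uptake.

If the outline and transport both return with glucose alone, you have evidence for recycling. If they fail to return in the treated portion, the block extends to your cargo, although that does not prove that recycling needs a newly made protein. Recovery in both portions suggests that your cargo escapes the block. Recovery in neither, with a working Fur4 control, means that you detect no recycling under these conditions.

A confirmed block is useful later. Should a host mutant retain your transporter at the surface, slow loss even in cycloheximide would suggest impaired internalization, whereas normal loss would suggest that the retention comes from recycling.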